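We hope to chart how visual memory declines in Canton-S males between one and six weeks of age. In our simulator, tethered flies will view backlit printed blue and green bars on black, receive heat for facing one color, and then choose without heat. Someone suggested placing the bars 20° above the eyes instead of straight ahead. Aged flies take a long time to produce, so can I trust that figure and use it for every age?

Start from +20°, but check it before committing your aged cohorts. The advantage is established for young females of a single wild-type strain, with a peak in the neighborhood of that angle. Your display is the same kind, but males, and old males in particular, could have a different best height.

Leaving the bars straight ahead risks a memory score near zero even in young flies, with no room to see a decline. You would get little warning. Flies trained on low color bars keep out of the heat without showing memory afterward, and spontaneous discrimination gives no evident sign of a poor height.

Head angle deserves equal care. The effect is tied in some measure to the image's location on the eye, and raising the head by 20° reduces memory for well-placed bars. If you happened to mount old males differently, you could mistake that for aging.

1. Print bars 40° wide and 20° high, in two layouts that differ only in being centered at 0° or +20° relative to the eye's equator.
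2. Put each mounted male under an eyepiece with a scale, turn the clamp to match its position in the simulator, and set his head to 0°.
3. Train young males on the two layouts in interleaved order, and compare color preference after the heat is off. Do the same with a spare batch of old males.
4. If neither layout gives memory, search from −20° to +30° in 10° increments, giving each height its own flies. Do this before treating a blank result in old males as memory loss.
5. Confirm your choice in males that played no part in selecting it.

If young and old males favor different heights, carry both heights through the age series. Otherwise, run every age at the one confirmed height, with heads leveled and ages mixed within each session.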